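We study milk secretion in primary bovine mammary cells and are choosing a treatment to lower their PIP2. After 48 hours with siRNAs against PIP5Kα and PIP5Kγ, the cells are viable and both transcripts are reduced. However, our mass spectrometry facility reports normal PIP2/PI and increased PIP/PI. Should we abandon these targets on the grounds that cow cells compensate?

Keep the targets for now. Their joint depletion can shrink the PI pool in healthy cells, leaving PIP2/PI flat despite PIP2 loss and pushing PIP/PI upward. This may not apply to cattle, so request PI relative to its internal standard alone and compare equally seeded cultures, allowing for cell number. Accept the ratios only when the confidence interval excludes a decision-changing shift. Otherwise, use standard-corrected lipids per unit protein. If these lack precision, treat the outcome as undetermined and test several pan-PIP5K inhibitor doses for 30 minutes, confirming stable PI.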